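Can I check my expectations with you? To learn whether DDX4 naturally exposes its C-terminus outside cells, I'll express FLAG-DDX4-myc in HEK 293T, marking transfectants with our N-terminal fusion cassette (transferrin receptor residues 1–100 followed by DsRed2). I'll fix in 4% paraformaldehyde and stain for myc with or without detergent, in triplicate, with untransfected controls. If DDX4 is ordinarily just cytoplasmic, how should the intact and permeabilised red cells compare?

The part to look at closely is your marker, because transferrin receptor residues 1–100 do more than label a cell. They include the cytoplasmic tail and the transmembrane segment, at roughly residues 68–88, which acts as a type II signal anchor. It directs the growing chain to the ER, leaves the N-terminus in the cytosol and sends what follows into the lumen. In your fusion, that means DsRed2, FLAG, DDX4 and myc. Any molecule reaching the plasma membrane will therefore display myc outside, wherever DDX4 normally lives. Untransfected controls cannot reveal this, since the staining would be specific.

DsRed2 is bulky and forms tetramers, so I also wondered about folding and trafficking. It has no export signal and would not itself carry a cytosolic protein across a membrane. Aggregation, or poor folding of DDX4 in the lumen, could hold much of the fusion in the ER, but retention would have to be nearly complete to hide it at HEK 293T expression levels. Paraformaldehyde can also make some cells leaky without detergent, although that should be a smaller contribution.

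Even if DDX4 is ordinarily cytoplasmic, I would expect both intact and permeabilised red cells to be myc-positive. The intact cells should show a surface rim, and the permeabilised cells should show additional, probably stronger, ER and vesicular staining. That would tell you nothing about natural exposure. Remove the receptor segment and mark transfectants with a soluble fluorescent protein expressed separately. Then stain live cells on ice before fixation, excluding dead cells and checking integrity with an antibody to an abundant cytosolic protein. With that design, cytoplasmic DDX4 should stain only after permeabilisation, and your present fusion could serve as a surface-positive control.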